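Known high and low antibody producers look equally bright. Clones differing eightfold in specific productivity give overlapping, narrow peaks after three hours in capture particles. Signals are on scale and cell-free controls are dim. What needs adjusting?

Shorten the secretion time first. Narrow, overlapping peaks suggest that both clones fill the capture sites well before three hours, so you are measuring particle capacity. Try 15, 30, 60 and 120 minutes with your high and low producers, and choose the time with the best separation while the high clone is still getting brighter. I would expect 30 minutes or less to be about right.

Include cell-free particles incubated with excess purified antibody to mark the ceiling. If both clones match that brightness at three hours, the signal is saturated. Secretion also continues during loading, so keep that step short, wash afterward, take a time-zero sample and stop each time point with ice-cold buffer.

If the short incubations still overlap, titrate the detection antibody upward at a fixed particle number, since too little can also flatten differences. Then look at empty particles within the cell-containing samples, because a separate cell-free tube cannot reveal antibody spreading between neighbors. If those empties brighten during secretion, dilute the particles and keep them still. If they are already bright at time zero, try adding soluble, unconjugated anti-IgG to the cells before loading to intercept stray antibody. Wash it out before timing secretion, and check that it preserves your high clone's signal.

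If even the earliest sample is saturated, increase the capture antibody coating if there is room, or load with cells cold, or add the capture antibody after loading and washing. Compare clones using only particles holding one live cell.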